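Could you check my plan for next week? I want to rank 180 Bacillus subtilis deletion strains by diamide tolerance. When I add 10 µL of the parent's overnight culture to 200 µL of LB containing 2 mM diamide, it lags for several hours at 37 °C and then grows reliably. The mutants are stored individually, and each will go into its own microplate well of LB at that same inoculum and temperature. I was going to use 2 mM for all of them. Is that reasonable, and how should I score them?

Yes, use 2 mM. A broth dose becomes misleading when it is carried over to scattered cells on agar, which probably cannot clear diamide as a crowd does and may need roughly tenfold less. Your mutants will be in the same liquid, volume and starting density that you used for the parent, so your calibration applies directly.

Prepare fresh diamide medium and protect it from light. Check that the overnight cultures have similar densities, because a thin inoculum lengthens the delay. Put at least three parental wells on each microplate, follow growth for 30 hours, and note when each well reaches OD600 0.5.

Shortlist strains that get there more than one standard deviation earlier than the parental mean. Divide each strain's time by the parental time, and rank the smallest ratios first. Then repeat the leading strains from independent cultures at several concentrations, as their order may shift with dose. The result will describe diamide tolerance, and other oxidants would require separate assays.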